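Anyone tracking radiolabelled cells by PET would assume that radioactivity in bone means cells in bone. Much of it can instead be metal shed by dying cells and carried there in the blood. A chelating drug helps the animal excrete it.

Anyone selecting enzymes in separate lipid bubbles would assume that each bubble's product helps copy only its own gene. Yet inactive neighbours benefit, probably through leakage, which cholesterol appears to reduce. In each case, the evidence has come adrift from its origin.

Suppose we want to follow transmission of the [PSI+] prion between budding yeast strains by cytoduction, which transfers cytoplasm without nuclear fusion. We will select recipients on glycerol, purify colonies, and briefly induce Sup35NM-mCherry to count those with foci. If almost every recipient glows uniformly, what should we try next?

Before repeating the transfer, ask whether this evidence could also be adrift. Fluorescent cleavage products, like shed metal or leaked product, would register where their source is scarce. The cytoplasm would seem full of soluble Sup35NM, and transmission would be underestimated.

Known [PSI+] strains generally look diffuse with this fusion, probably for that reason, so these recipients are not established as [psi-]. No additive is known to help here, and the proteasome inhibitor MG132 does not.

1. Mark the recipients as undetermined.
2. Retest with Sup35NM-GFP or Sup35NM-TagRFP-T.
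3. Induce the [PSI+] donor and a [psi-][pin-] strain identically, with the same construct.
4. Count diffuse recipients as failed transfers only if the donor shows clear foci.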